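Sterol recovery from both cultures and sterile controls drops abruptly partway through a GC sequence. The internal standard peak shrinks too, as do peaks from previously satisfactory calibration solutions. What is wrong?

The fault is almost certainly in the GC, most likely at the injection, since neither biology nor extraction would shrink your calibration peaks. Stop the sequence and refrigerate the vials, then check these in order.

1. The syringe may be partly blocked or its plunger sticking. Watch it draw and dispense solvent, check the wash vials, and replace it if in doubt.
2. The septum or an inlet seal may have started leaking. Cool the inlet, replace the septum and check the column nut with an electronic leak detector.
3. The liner may have collected culture residue or septum fragments. Fit a fresh deactivated liner and O-ring, and trim 10 to 30 cm from the column inlet if tailing persists.
4. The detector may have lost sensitivity. Check the gas flows and jet on an FID, or run a tune and air/water check on an MS.

To narrow it down, compare the last good chromatogram with the first bad one. If everything shrank equally, including the FID solvent peak, with unchanged retention times, suspect the syringe, the detector or an altered split ratio. Shifted retention times suggest a leak or flow problem. Tailing sterols that fell further than a hydrocarbon such as cholestane point to the liner.

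Inject a fresh midrange standard after each change. If you run TMS derivatives, try this first, because moisture can hydrolyse them in waiting vials, although that is usually gradual and would spare cholestane. If nothing helps, a manual injection with a different syringe will separate an autosampler fault from the rest before you call for service.

Once the response returns, recalibrate and reinject everything since the last passing standard, as the internal standard may not have corrected the loss reliably. The extracts are probably fine, so replace their pierced caps now. In future, run a check standard every ten or so injections.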